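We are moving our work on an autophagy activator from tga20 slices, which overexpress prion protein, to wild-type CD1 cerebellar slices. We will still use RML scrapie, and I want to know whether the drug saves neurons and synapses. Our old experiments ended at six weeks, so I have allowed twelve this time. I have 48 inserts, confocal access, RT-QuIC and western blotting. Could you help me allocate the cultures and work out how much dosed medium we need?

Plan for 24 weeks. Wild-type slices follow roughly the living mouse's timetable, with prions levelling off around week 11 and neuronal and synaptic loss becoming detectable around week 20. At twelve weeks you would probably have heavily infected slices with nothing measurable to rescue.

1. Set up mock and infected groups, each with vehicle or drug, giving twelve inserts per group. Take one per group on days 28, 56, 84 and 112, three on day 140 and five on day 168. Declare day 168 the primary comparison.

2. Budget three 1 mL changes weekly, or 72 mL per insert. For 24 drug-treated inserts, that is at most 1,728 mL before overage. Good cultures can last the distance, but poor ones die midway, so prepare and supply a backup batch too.

3. Locate the plateau in infected vehicle slices. Fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), where t is time, M the maximum, k the rate constant and h the midpoint. The curve reaches 95% of M at h + ln(19)/k. Cross-check by blotting for protease-resistant prion protein, since the measures can diverge late. Provisionally expect degeneration nine to ten weeks after the plateau.

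4. Measure Rbfox3 and Syn1 stained areas in confocal projections of the granule layer, averaging three fields per slice. Keep going if the groups look identical on days 84–112. Gfap and Iba1 are unreliable early warnings, possibly because culturing already activates glia.

5. At the end, first establish that infected vehicle slices have lost signal against age-matched mocks. Only then ask whether the drug reduced that loss. Without a deficit, the result is inconclusive.

This timing has limited support and has not been validated with a protective drug. Subtler damage may occur earlier, but shorten the experiment only if a pilot of your own shows it.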